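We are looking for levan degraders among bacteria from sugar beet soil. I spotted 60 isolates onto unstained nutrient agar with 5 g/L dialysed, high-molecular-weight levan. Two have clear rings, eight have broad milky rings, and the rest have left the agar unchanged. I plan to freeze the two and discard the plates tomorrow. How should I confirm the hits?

Those eight milky rings may also mark degraders, because partial endo-levanase digestion can make levan agar cloudier. Keep all ten isolates.

Cut plugs from each zone, its border, distant agar and an uninoculated plate. Melt them at 100°C and run 0.5 µL on silica thin-layer plates beside levan, fructose and short fructo-oligosaccharide standards. After staining for sugars, a ladder absent from distant and control plugs supports endo-cleavage, while intact levan stays at the origin.

Evidence for this clouding is narrow and soil isolates may differ, so let the chromatography set your scoring rule.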